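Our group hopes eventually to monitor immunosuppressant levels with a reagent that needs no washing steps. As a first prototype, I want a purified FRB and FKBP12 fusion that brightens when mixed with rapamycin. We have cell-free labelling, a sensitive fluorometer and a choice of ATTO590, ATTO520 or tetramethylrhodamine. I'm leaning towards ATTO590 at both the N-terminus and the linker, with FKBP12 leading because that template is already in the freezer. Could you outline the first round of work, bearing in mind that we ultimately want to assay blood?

Make a new template with FRB leading, and give it only one dye. With the purified fusion in buffer, a second dye in the linker lowers the fold response to rapamycin. Double labelling is reasonable for antibody sensors, where it can help, but copying it here costs you contrast. The template in your freezer would cost you more, because a single N-terminal dye responds less when FKBP12 comes first. That holds for all three of your dyes.

1. Encode a short N-terminal labelling tag, then eight flexible residues, then FRB. Join FKBP12 on through about fifteen residues containing no labelling site.
2. Put ATTO520 into the tag during cell-free translation. It gives a larger response than either ATTO590 or tetramethylrhodamine.
3. Purify the product, removing free dye. Any fluorescence that ignores the drug adds to both readings and reduces their ratio.
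4. Prepare 0.5 nM sensor in phosphate-buffered saline with Tween 20 and 1% bovine serum albumin, and hold it at 25 °C.
5. Split the solution. Give one portion 1 µM rapamycin and the other the same amount of solvent.
6. Read both with identical settings, subtract the buffer blank and divide the rapamycin value by the solvent value. Judge the prototype on this ratio, since brightness alone says little about sensing.

You should see about 1.5-fold brightening. Even this layout keeps most of its quenching after binding, so a modest rise is no sign of a failed preparation. Tell your collaborators that figure before they start specifying a reader.

These preferences and that figure apply to purified sensor in albumin-containing buffer, and performance in blood isn't established. Treat blood as a separate validation stage, and spend this round getting the single-ATTO520, FRB-first reagent working in buffer.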